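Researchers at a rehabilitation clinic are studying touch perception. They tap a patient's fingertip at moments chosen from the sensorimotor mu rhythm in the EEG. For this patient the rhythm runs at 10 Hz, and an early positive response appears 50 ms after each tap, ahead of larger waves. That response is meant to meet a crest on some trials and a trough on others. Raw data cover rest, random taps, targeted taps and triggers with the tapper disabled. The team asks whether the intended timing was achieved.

**Question 1. At which phases should the taps begin?**

Confirm frequency f from the resting spectrum, corrected for its 1/f slope, and latency L from the random taps. Defining a crest as 0°, calculate (desired phase − 360° × f × L) modulo 360°. Here the advance is 360° × 10 × 0.05 = 180°. Taps should start at 180° to meet a crest and at 0° to meet a trough.

**Question 2. Suppose a zero-phase filter and Hilbert transform show opposite phases at the tap but similar phases 50 ms later. Did the timing fail, and how should it be measured?**

That pattern does not show failure. The filter reaches about 200 ms ahead, so the later waves probably pull both conditions toward one angle. Accurate onset values do not vouch for the later ones. Where response and rhythm oppose each other, their sum first loses amplitude and only swings in phase once the response dominates.

The essential change is to exclude future samples by using the endpoint-corrected Hilbert transform. Select raw stretches that finish at the tap and at L. Compute each Fourier transform, discard the negative frequencies and double the positive ones. Multiply by the complex response of a causal band-pass from 0.75f to 1.25f, here 7.5 to 12.5 Hz. Invert and read the angle of the last point.

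Evaluate timing at the tap by averaging exp(i × (measured − target)) over trials, in radians. Its direction measures bias and its magnitude measures consistency, both flattered if the trigger shares this algorithm. Then report the causal phases at L, expecting a gap near 180°.

**Question 3. How can the explanation be tested, and what stays uncertain?**

Overlay the two estimates through time and look for one condition's amplitude dipping as its phase turns. Next, add the averaged random-tap response to the disabled-tapper trials and analyze them both ways. If the zero-phase angles merge, addition alone is sufficient.

This check matters because the expectation comes from loud sounds and strong alpha, and a weak tactile response may cause little convergence. Also, causal filtering is delayed. It reveals the course that mu was on before the tap and leaves open whether the tap then reset it.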